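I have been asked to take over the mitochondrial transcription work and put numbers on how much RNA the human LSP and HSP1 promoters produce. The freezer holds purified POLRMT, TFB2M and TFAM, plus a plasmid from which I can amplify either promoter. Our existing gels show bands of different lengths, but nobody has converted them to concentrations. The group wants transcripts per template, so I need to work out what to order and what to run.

One end label per RNA will make the signal independent of length, so the main decision is the primer. I will order the RNA trinucleotide for +1 to +3 and label its 5′ phosphate.

At LSP that means three identical bases, and my instinct would be to avoid such a repeat. But it is the dinucleotide that slips, and it can also take on the +4 base early, probably by misaligning, and stall. Shifting to +2 to +4 looks like a way to fix the register, yet that trimer primes poorly. Either choice should cost me apparent promoter strength, though I cannot say how much. The +1 to +3 trimer extends well and also works at HSP1. Since the ranking is qualitative and rests on LSP, I will check it as I go.

1. I will make templates with about 50 bp upstream for LSP, and about 115 bp upstream and at least 95 bp downstream for HSP1. Shorter HSP1 DNA understates TFAM activation.
2. I will offer the primer only the repeated nucleotide, where a ladder means slippage, and separately only the +4 nucleotide, which should add one base efficiently.
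3. Because one added base could be a dead end, I will supply all four unlabeled NTPs and verify run-off length by denaturing PAGE.
4. Starting near 100 nM template and 1 µM each of POLRMT and TFB2M, I will raise the primer until yield levels off, keeping it in excess over product.
5. I will titrate TFAM for each promoter, since too much inhibits.
6. I will sample while accumulation is linear, probably at 5–15 minutes.
7. With free primer still on the gel, I will calculate total primer concentration × run-off counts ÷ total lane counts, then divide by template concentration.

Activated LSP should give roughly 5–10 transcripts per template. My report must say that unprimed RNA goes uncounted.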